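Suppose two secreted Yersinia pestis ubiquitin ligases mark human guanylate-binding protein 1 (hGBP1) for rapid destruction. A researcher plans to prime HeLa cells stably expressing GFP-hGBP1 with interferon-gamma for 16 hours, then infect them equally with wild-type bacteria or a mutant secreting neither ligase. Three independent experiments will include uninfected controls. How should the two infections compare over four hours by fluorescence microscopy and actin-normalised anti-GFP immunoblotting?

Let's set supply against destruction. After priming, we have a pool of GFP-hGBP1 plus the cell's own induced protein, perhaps a million molecules per cell as a rough figure. Could that swamp the ligases? Clearing most of it in three hours takes around a hundred molecules per second. Ligases work catalytically, and a HeLa cell has hundreds of thousands of proteasomes or more, so disposal capacity is ample. Replacement of a fairly stable protein takes many hours, so the rapid destruction we are assuming should outrun it. Very bright or poorly injected cells may lag, leaving some signal without erasing the difference.

Could the tag or artificial expression make the protein unstable during infection? Both infections use the same fusion and bacterial dose, so general instability would affect both and show up against uninfected cells. To mislead us, the tag would have to create ligase-dependent destruction, yet hGBP1 is already their substrate. It might change the exact rate, but is unlikely to change the comparison.

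We should also ask whether the readouts follow protein loss. GFP attached to a proteasome substrate is usually destroyed with it, and any surviving free GFP would appear near 27 kDa, well apart from the roughly 95 kDa fusion. Other Yersinia effectors will round the cells in both infections, which can make them look brighter, so we should compare total fluorescence per cell. That rearranges actin without greatly changing its amount over four hours, so normalisation remains reasonable.

We therefore expect wild-type infection to cause progressive loss of GFP fluorescence and of the full-length band relative to actin, probably becoming apparent within one to two hours and clear by four. Cells infected with the mutant should retain fluorescence and band intensity close to uninfected levels, even if they round up.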